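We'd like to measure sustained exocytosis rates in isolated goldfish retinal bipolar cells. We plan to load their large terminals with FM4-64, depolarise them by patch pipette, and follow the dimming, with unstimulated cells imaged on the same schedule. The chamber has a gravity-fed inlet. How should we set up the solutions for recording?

Most people would worry about bleaching, but your unstimulated cells will measure that. My concern is that you equate remaining label with remaining source. A label that sticks around after release inflates what seems to be left. In PET cell tracking, radioactive metal from dead cells lodges in bone and mimics surviving cells, unless a chelator is given throughout.

Your dye might similarly stay in recycled membrane, making release look too slow. Results in cultured neurons differ among laboratories, so treat this as a possibility to test in your cells.

The dimming follows exocytosis only if FM4-64 clears before membrane comes back in, and flow alone can't promise that. Put the cyclodextrin Advasep-7 in the reservoir, initially at 1 mM, for the wash, baseline and every depolarisation. Then try FM2-10, which detaches about thirty times faster, in the same solution. If it destains faster, improve clearance before reporting rates.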